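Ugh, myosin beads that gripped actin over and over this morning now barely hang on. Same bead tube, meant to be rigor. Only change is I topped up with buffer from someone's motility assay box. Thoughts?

That buffer very likely contains ATP. Motility buffers often have 1 to 2 mM, and even a few micromolar releases rigor myosin from actin within a fraction of a second, so a small top-up is plenty. Your myosin is probably fine.

1. Ask the owner what was in it, including ATP, any regeneration system and the salt concentration.
2. Try beads that never met that buffer in a new chamber with your own nucleotide-free buffer. If they grip, the top-up was responsible.
3. If you topped up the bead tube itself, pellet gently and wash three times in rigor buffer with your usual BSA and fresh DTT. If it only went into the chamber, flush with about ten volumes or make a new one.
4. If binding is still brief, add apyrase at about 1 U/mL for 10 to 15 minutes to remove the remaining ATP and ADP. Hexokinase with glucose also works, but leaves ADP behind.

Should the buffer prove free of ATP, higher salt is the next suspect, since it weakens actin binding, and washing back into about 25 mM KCl should fix that. If neither washing nor apyrase helps, coat fresh beads, as dilute myosin can lose activity over a day. Keep a labeled rigor buffer stock of your own, well away from ATP pipetting.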